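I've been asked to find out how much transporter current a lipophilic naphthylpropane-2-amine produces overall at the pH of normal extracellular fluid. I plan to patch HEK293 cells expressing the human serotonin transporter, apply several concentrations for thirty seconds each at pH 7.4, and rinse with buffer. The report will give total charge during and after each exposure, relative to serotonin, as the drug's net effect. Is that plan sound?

Most people would record at pH 7.4, rinse and integrate the current, and I think that's right here.

I do need to remember when it misleads. Amines like mine can give small currents, bell-shaped curves and a rebound at this pH. If I wanted transport kinetics, I'd compare pH 5.5, which restores saturation. I'd also switch directly into saturating blocker, since rebinding can pass for slow release even in acid.

But my assignment is the net effect at physiological pH. I'm inferring no molecular rate, so that misreading can't enter. Any downturn or lingering current belongs in my answer, and acid or blocker would change the response I'm supposed to describe.

Labs get differing results with these compounds, so I'll check my own traces for a downturn or tail, covering a nearly saturating concentration and tenfold more. I'll subtract baseline, integrate until the current has recovered, and normalize to serotonin in the same cell.

I'll go ahead at pH 7.4 with buffer rinses and report net charge under those conditions.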